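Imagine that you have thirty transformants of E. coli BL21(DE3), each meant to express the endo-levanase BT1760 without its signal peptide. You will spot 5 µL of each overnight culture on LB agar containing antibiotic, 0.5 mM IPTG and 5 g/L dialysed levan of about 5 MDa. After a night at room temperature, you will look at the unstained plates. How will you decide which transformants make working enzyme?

Many of you will want to look for a clear halo, and by that rule you could throw away a highly active clone. These cells can surround themselves with a wide turbid halo instead. It contains fructo-oligosaccharides, while the levan farther out remains intact. Spot about 20 µg of purified enzyme and you do get a clear centre, with turbidity around it. Probably partial digestion clouds the agar and further digestion clears it.

So give your score sheet two columns, turbid and clear, and keep anything with a tick in either. That is the step that saves your clones. Put an empty-vector spot on the plate as well.

Then confirm by thin-layer chromatography. Take plugs from each zone, its border, distant agar and the control, and melt them at 100°C. Load 0.5 µL on silica beside levan, fructose, sucrose, 1-kestose and nystose. In the hood, develop twice in chloroform, methanol and water at 90:65:15. Dip in water-saturated butanol with 3% urea and 1 M phosphoric acid, and heat at 120°C for ten minutes.

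Intact levan stays at the origin. When a zone gives an oligosaccharide ladder that the distant and control plugs lack, call that clone positive, however cloudy its halo.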